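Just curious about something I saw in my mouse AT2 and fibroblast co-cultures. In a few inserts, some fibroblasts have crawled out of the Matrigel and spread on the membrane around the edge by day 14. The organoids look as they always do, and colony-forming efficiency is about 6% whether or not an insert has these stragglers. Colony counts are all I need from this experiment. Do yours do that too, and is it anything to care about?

That is common in these co-cultures, and it's nothing to worry about. Lung fibroblasts are motile and like a stiff surface, so any that reach the edge of the gel or settle onto the membrane tend to spread there. By day 14 they have had plenty of time to do it, and small differences in how the Matrigel settled probably explain why you only see it in some inserts.

They support the AT2 cells largely through secreted factors, so a few moving to the edge makes little difference to the organoids. Your own numbers bear that out, since colony-forming efficiency is about 6% with or without them. I'd keep all the inserts in the analysis and count as usual, using the same size cutoff and time point. If you count with software, glance at the outlines on one affected insert to make sure it isn't scoring flat patches of fibroblasts as colonies.

It would only start to matter if they formed a dense sheet that contracted or lifted the gel, because organoids then get crowded together and are harder to count. A few stragglers at your endpoint are a long way from that, so there's no need to change the protocol.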